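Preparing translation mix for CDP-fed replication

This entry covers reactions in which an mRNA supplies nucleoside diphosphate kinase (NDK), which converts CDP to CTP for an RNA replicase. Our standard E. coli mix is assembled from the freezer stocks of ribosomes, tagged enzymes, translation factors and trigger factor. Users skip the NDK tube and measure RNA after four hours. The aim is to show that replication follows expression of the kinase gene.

1. Leave out trigger factor too. This nonessential chaperone can bring in host NDK activity that resists repurification, so skipping the NDK tube is insufficient.
2. Run the other tagged proteins over two stringent affinity columns, because trace carryover can supply CTP.
3. Wash ribosomes twice in buffer with 0.33 M KCl and 1% Triton X-100 to strip adhering enzyme, then restore low salt.
4. Compare replication with and without NDK mRNA, since the procedure has limited independent support.
5. Save standard mix for expression checks, because cleaning can reduce yield.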